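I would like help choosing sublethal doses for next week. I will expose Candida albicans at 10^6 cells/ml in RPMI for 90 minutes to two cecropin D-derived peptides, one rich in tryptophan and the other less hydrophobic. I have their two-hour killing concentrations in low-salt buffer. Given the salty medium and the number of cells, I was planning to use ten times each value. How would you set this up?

Drop the shared multiplier. In dilute RPMI cultures, the tryptophan-rich peptide inhibits growth by 90% at its buffer killing concentration, while the other needs about 30 times its own. Your denser culture is no reason to go higher, because both permeabilise cells within 90 minutes at those inhibitory concentrations.

Make separate twofold series over 0.4–100 μM in RPMI, reaching below each buffer value, and include untreated cells. Use your planned density and time.

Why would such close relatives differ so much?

The cause is unsettled. They may differ in salt sensitivity, but other RPMI components could be responsible. Neither hydrophobicity nor aromatic content is an established predictor, so each needs measuring.

Read XTT reduction, locate 90% inhibition, and examine lower doses with Sytox Orange. Less than one twofold step can separate a partial effect from permeabilisation, so use finer steps if no dose qualifies. Count colonies if survival matters. For each peptide, use a dose with a partial effect and mostly intact membranes, even if it falls below the buffer value.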